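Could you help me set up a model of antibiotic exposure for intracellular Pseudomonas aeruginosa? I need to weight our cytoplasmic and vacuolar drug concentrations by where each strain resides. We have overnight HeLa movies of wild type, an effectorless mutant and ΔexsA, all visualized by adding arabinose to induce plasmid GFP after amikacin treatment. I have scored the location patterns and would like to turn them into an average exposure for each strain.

Check the location data before using them as weights. Arabinose can reduce type III secretion system (T3SS) activity and cytoplasmic spread in bacteria carrying inducible GFP. Because ΔexsA remains vacuolar regardless, your model could assign the strains falsely similar exposures.

1. Relabel wild type and the effectorless mutant with a T3SS-promoter GFP reporter in place of the inducible plasmid. Retain inducible GFP for ΔexsA, which cannot activate the reporter.
2. Pilot wild type with each label, comparing the fraction of invaded cells showing cytoplasmic spread. Similar brightness, viable counts or host death cannot establish equivalence.
3. Grow wild type with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and run precipitated supernatant proteins on a gel, normalized to culture density. Rely on your existing movies only if both secretion and spread are preserved.
4. Otherwise, infect afresh at a multiplicity of 10. At 3 hours, switch to medium containing 200 µg/mL amikacin and propidium iodide.
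5. At 3.5 to 3.75 hours, dilute 10% L-arabinose tenfold into the ΔexsA wells only, giving 1%.
6. Image hourly from 4 to 20 hours. Score location in invaded cells that exclude propidium iodide, without comparing brightness between promoters.
7. Add inside/outside antibody staining of parallel fixed wells. Your model needs the whole population, whereas the reporter shows only T3SS-expressing bacteria and undercounts those in vacuoles.
8. Estimate the cytoplasmic fraction of all intracellular bacteria, f, which differs from the fraction of cells showing spread. Mean exposure is f × cytoplasmic concentration + (1 − f) × vacuolar concentration.

Do not rescale the old scores with an assumed factor. Evidence for this bias covers one strain background and one construct, so your pilot must establish its size. Lowering arabinose is not a proven remedy, and heavy GFP expression might also affect ΔexsA.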